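Smoothing a brain scan is meant to suppress noise by averaging neighbouring voxels. A smoother that stops at anatomical borders averages fewer of them, so under a score that penalises blurring, it can win just by doing less. In general, a ranking can reflect a side quantity that differs between the contestants.

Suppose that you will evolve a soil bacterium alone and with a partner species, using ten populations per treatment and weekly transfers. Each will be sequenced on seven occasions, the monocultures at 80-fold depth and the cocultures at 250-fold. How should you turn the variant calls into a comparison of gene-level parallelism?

Any overlap score depends on how much enters each list, and groups that collect more incidental entries are handicapped. The usual choice, Jaccard similarity, divides shared genes by all genes in either list.

| Imaging | Evolution |
|---|---|
| Two smoothers | Two treatments |
| Accuracy score | Jaccard similarity |
| Extra averaging | Extra private mutations detected once |
| Anatomy wrongly credited | Partner species wrongly credited |

Shallower sequencing may give the monocultures more one-off calls, making them seem less parallel. Frequency cutoffs and chance corrections won't repair that. Imagers match the amount of averaging, but you can remove the extra entries:

- Discard ancestral, synonymous and low-frequency variants.
- Count time points per mutation, then collapse to genes.
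- Build lists with and without mutations detected only once.
- Test each treatment difference by permuting population labels.
- Report both, judging lasting parallelism from the persistent lists.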